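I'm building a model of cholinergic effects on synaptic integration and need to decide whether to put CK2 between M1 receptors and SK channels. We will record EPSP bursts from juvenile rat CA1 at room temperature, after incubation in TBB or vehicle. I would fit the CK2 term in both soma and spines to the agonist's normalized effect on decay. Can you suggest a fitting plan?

That fit could build in a dependence your data cannot support. CK2 inhibitors prolong decay unaided, TBB even when SK channels are blocked, and normalization removes this offset from view. TBB can flatten the EPSP response although the agonist still cuts somatic SK current roughly in half.

Not every lab gets the same result, so first compare unnormalized, pre-agonist decay between your groups at similar voltage and amplitude.

Constrain the soma with voltage-clamp tail currents measured at baseline, in agonist and in 100 nM apamin. Calculate (agonist − apamin)/(baseline − apamin), with confidence intervals for each group. A move toward 1 under CK2 inhibition supports a somatic CK2 term.

Do not transfer that value to spines. Fit those from EPSPs only if your baseline comparison excludes a meaningful shift, confirming any block with an unrelated inhibitor. Otherwise, suppress CK2 differently and recheck. Until you have an unshifted baseline, run the model both with and without the spine CK2 term and report both predictions.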